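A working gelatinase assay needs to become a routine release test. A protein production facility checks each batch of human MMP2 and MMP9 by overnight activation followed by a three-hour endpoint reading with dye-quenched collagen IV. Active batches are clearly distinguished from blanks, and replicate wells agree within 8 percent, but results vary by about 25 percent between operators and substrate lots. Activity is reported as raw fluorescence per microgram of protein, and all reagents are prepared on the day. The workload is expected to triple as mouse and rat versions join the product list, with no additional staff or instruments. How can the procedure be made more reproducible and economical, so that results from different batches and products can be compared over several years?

Report each batch as potency relative to a frozen reference standard run on the same plate. Raw fluorescence depends on substrate labelling, reader gain and timing, and a ratio to a matched enzyme cancels most of that. Reserve a good batch of each product, including each mouse and rat version, as several years' worth of single-use aliquots at -80°C. Chart a second batch as an independent control to reveal drift.

Next, stop preparing everything on the day, which probably accounts for much of the operator variation. Make buffer in bulk, freeze single-use substrate and APMA stocks after checking their stability, and buy large substrate lots. Fix the protein assay too, since its error enters every result.

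I'd also move to a quenched MMP peptide substrate at about 10 µM, read kinetically for 20 to 30 minutes. It is chemically defined, cheap per well and frees the reader, while slopes expose nonlinearity that an endpoint hides. Calibrating with the cleaved fluorescent product gives pmol/min/µg, a unit that survives a change of instrument. DQ-gelatin is the better choice if release must demonstrate cleavage of a protein. Either also suits mouse MMP9, which can read as blank on the usual human DQ-collagen IV despite being active, so the current test could reject good batches. That isn't firmly established and needn't apply to MMP2 or the rat enzymes, so keep collagen IV for products sold with that claim, and validate each with a batch known to cleave gelatin or peptide.

Establish activation time once per product, at fixed protein concentration with 1 mM APMA at 37°C. MMP2 usually needs only one to two hours and can degrade overnight, while human MMP9 often needs much longer. Activate the reference alongside the samples so that it controls for this step too. Then test on one or two fixed days a week, with three dilutions in duplicate, a standard layout and a locked spreadsheet.

Before switching, run both methods on about ten retained batches across operators. Aim for variation of 10 to 15 percent and set release limits from those data. Overlap old and new lots whenever a substrate or reference changes. Use relative potency to compare batches and specific activity to compare products, bearing in mind that the latter applies only to that substrate.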